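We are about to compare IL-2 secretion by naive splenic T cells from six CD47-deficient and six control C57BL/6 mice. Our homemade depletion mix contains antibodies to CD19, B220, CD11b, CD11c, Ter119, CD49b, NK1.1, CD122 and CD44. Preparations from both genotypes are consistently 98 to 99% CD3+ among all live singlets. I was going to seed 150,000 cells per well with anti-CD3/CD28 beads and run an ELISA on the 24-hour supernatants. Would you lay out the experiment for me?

Seed equal live counts and compare the ELISA concentrations directly, just as you proposed.

The circumstance that would change this advice is a cocktail relying on CD49b, CD11b and B220 to clear NK cells. Immature NK-lineage cells can lack all three and are more plentiful in CD47-deficient spleens, so the mutant wells would start with fewer T cells and more bystanders able to divide. Your mix also targets NK1.1 and CD122, which those cells do carry, and your matching purities confirm that no appreciable non-T population remains. There is no reason to add a sort or adjust the input.

1. Isolate cells from both genotypes in each session with one batch of antibody mix, and record your routine purity result.
2. Count viable cells and dispense 150,000 into each well in 200 microliters of medium. Prepare three stimulated wells and an unstimulated well per mouse, spreading the genotypes across the plate.
3. Resuspend the beads thoroughly and add them at one bead per cell, or at the ratio you have already optimized.
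4. After 24 hours, spin the plate and freeze the supernatants in aliquots. Check the viability of the remaining cells, because unequal survival would affect secretion.
5. Try a few dilutions to find one within the standard curve. Then assay the samples in duplicate, with standards, blanks and both genotypes on every ELISA plate.
6. Fit a four-parameter logistic curve, correct for dilution, and calculate one mean concentration for each mouse.
7. Compare the six mice in each group, using log concentrations if the spread grows with the mean. Include isolation day in the model if there were several sessions, and report a confidence interval.

The result will tell you how much IL-2 accumulates from equal numbers of naive T cells, reflecting both their secretion and their consumption.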